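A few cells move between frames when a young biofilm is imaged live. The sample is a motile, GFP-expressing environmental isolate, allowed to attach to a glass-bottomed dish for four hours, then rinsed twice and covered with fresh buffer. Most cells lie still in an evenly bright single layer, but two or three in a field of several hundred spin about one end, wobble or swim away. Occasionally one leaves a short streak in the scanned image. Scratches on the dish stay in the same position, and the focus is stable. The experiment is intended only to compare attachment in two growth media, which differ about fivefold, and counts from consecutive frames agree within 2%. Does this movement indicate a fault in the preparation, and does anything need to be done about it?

No, this is normal behaviour for a motile isolate after four hours, and the preparation does not need changing. Cells that spin about one end are usually tethered by a flagellum or pole, while those that wobble or leave have not yet attached firmly. A streak simply records a cell moving as the scan passes over it. The stationary scratches and stable focus rule out drift.

Two or three cells among several hundred amount to about 1% of the count, and the 2% variation between frames is negligible beside a fivefold difference. Fixation or extra rinsing could introduce more error by removing attached cells.

Carry on with one counting rule for both media, such as counting cells in the first frame and ignoring streaks. Keep the rinsing technique and the interval before imaging consistent, because cells can gradually detach in buffer. Adding liquid gently against the wall and keeping the glass covered also helps, as a passing meniscus can strip cells off.

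Five to ten fields at preset positions per dish, repeated with at least three independent cultures, should be ample. Average the fields within each dish and treat the cultures as the replicates.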